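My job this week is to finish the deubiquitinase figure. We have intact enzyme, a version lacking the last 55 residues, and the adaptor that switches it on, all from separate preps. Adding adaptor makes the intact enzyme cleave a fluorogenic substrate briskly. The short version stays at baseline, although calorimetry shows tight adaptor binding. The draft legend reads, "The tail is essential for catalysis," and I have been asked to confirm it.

Can I sign off on that? Only after testing short enzyme that has had adaptor around since translation. The adaptor could be a chaperone, and losing the tail could simply leave the enzyme unable to recover from time spent unprotected. Such a protein can still bind, and successful reconstitution of intact enzyme says nothing about it.

I'll therefore put each version on a dual-expression vector with the adaptor, tagging the enzyme's N terminus. After affinity capture and sizing, I'll keep unaggregated complex and measure both components against gel standards. Then I'll compare co-expressed and mixed samples at matched enzyme concentration and saturating adaptor, expressing initial rates as fractions of intact enzyme prepared likewise. My blanks will be adaptor only and a co-expressed active-site mutant.

Should co-expression restore cleavage, the legend must say that the tail is dispensable for catalysis and probably aids assembly. Should a clean, soluble complex remain dead, the draft gains support. There is little precedent to predict which, and rescue could be partial, so any active complex gets full substrate kinetics.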